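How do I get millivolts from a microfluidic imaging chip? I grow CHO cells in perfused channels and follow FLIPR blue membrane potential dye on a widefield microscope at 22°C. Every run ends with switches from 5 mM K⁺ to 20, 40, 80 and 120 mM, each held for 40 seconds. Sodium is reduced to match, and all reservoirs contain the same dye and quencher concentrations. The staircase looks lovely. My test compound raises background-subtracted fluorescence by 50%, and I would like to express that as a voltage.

Your staircase can supply the scale, provided K⁺ controls the voltage during those switches. You can't take that for granted in CHO cells, or even in HEK.

Divide each plateau by baseline to get F/F0, plot its natural log against ln(K/5), and fit a line without forcing it through zero. All your steps qualify for this Nernst fit because they exceed 10 mM. The gradient is minus the dye's apparent charge, z, and ΔV = (25.4 mV/|z|) × ln(F/F0). If z were −0.7, your 50% rise would mean about 15 mV.

Before quoting anything, see whether your z really is near −0.7. A magnitude well under 0.6 may mean the cells moved much less than Nernst predicts, making your answer twofold or more too large. Confirm that kind of calibration with an electrode first. A magnitude of 1 or above points to an answer that is too small. Plugging textbook permeabilities into the Goldman-Hodgkin-Katz equation can cause this by squeezing the voltage axis, however lovely the fit.

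Suitable cells can get you within roughly 10% of voltage clamp, though validation is sparse and your optical background may shift the slope.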